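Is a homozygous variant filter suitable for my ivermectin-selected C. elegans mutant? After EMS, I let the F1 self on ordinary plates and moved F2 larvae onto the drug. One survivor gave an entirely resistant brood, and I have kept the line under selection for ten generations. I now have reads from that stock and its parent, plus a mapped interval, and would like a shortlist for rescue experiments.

Yes, subtract the parental variants and shortlist homozygous coding and splice changes in your interval. Then confirm the best candidate by rescue or by recreating it.

That filter can mislead when the founder was selected in the F1. Such an animal may depend on two heterozygous recessive mutations, and a lethal one can disappear after the other becomes homozygous, making early stocks and heterozygous calls important. You selected in the F2, and the first brood was uniformly resistant, as expected from an already homozygous founder. Your current reads should contain its causal allele.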